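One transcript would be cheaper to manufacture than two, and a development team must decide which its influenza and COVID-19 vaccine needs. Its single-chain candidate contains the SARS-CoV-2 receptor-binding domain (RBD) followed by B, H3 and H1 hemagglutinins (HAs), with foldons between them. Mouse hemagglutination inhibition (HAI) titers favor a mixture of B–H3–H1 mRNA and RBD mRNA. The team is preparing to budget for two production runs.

Start with what produces a titer. Cells translate the mRNA, the protein folds, and the animal makes antibodies against what is displayed. HAI records the greatest twofold serum dilution that still blocks agglutination, so log2 titer is the natural scale. For each strain, write:

Mean log2 titer = baseline + F + P.

Here the baseline belongs to the B–H3–H1 chain, F is any effect of attaching RBD at its C-terminus, and P is the further effect of putting RBD in front instead.

Assuming that mixing has little effect, the team's comparison estimates F + P. The manufacturing decision depends on F alone, because P is avoidable. Treating antigens as interchangeable assumes that P is zero. Yet P can be negative for B, and sometimes for neighboring H3, even with flanking foldons and long linkers. Impaired folding is a plausible but untested cause. Evidence from mice and one B strain supplies no general value for P, so it must be removed by design.

1. Build signal peptide, B, H3, H1, RBD. This sets P to zero and is the essential step.
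2. Keep whole HA ectodomains and the foldons, each flanked by glycine-rich linkers with a long one following. Repeated foldons are workable.
3. Confirm full-length secretion.
4. Immunize concurrently with this candidate, the unmodified HA fusion and the mixture, at comparable HA doses.
5. Measure RBD-binding IgG and HAI for every strain, since the terms can differ among antigens.
6. Compute d, the candidate's mean log2 titer minus the unmodified fusion's. The baseline cancels, so d estimates F and 2^d is the geometric mean titer ratio.
7. Obtain confidence limits as 2^(d ± t × SE), where SE is the standard error of the difference and t is the appropriate critical value. Repeat against the mixture.

If every lower limit exceeds a previously agreed acceptable ratio and RBD binding holds up, one transcript is supported for further development. If a meaningful loss remains, co-formulate RBD as a second mRNA.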